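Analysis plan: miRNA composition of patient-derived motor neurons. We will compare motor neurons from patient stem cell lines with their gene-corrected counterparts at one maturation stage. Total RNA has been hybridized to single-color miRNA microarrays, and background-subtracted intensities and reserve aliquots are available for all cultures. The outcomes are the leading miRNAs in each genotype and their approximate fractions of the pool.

Target selection. Before ranking intensities, we will list expected miRNAs, including miR-124 and miR-218. Any that lack probes or read near background will receive qPCR, because confirming bright spots cannot identify false negatives. The nCounter human v1 assay can overlook abundant miR-124, although that evidence is narrow and may not apply to arrays. We will test suspect probes with synthetic RNA.

Linking the platforms. On the same aliquots, we will assay at least two anchor miRNAs with strong, unsaturated array signals. Several additional miRNAs will show whether array fold changes match ΔΔCq results referenced to 5S rRNA.

Estimation. Within each culture, each anchor will yield a target estimate equal to its normalized, unlogged intensity × 2^(anchor Cq − target Cq). The mean will replace the failed signal, after which all totals, fractions and ranks will be recalculated before genotypes are compared. Scarce or adequately detected targets will remain unchanged.

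Reporting. Figures will identify qPCR-derived values, and we will repeat the ranking with each anchor alone. Fractions will be called approximate, since they assume representative probes, comparable reverse transcription and near-doubling per cycle.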